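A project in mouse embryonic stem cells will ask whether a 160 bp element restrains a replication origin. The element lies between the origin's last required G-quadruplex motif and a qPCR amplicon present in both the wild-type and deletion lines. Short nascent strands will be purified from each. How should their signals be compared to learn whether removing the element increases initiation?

PCR detects only nascent strands containing the amplicon, so each reading belongs to a position. Deleting 160 intervening bases changes distance d to d − 160. Moving the mutant's amplicon 160 bp outward restores d.

For a shortened β-globin origin at one chicken DT40 locus, a slightly larger approach roughly doubles the signal. That effect isn't established in mouse, so gauge it. Calibrate both pairs on the corresponding genomic DNA and run them on one mutant preparation. A gap beyond replicate scatter means that placement matters. Use the equal-distance readings to assess the element.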